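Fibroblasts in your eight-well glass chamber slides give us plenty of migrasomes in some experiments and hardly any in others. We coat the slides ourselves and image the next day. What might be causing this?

My best bet is variation in the coating, followed by cell density. Migrasomes form on the fibres that moving cells leave behind, so the cells need both good grip and open space. I would check these in order:

1. The coating may be uneven or the protein may have deteriorated. Use fibronectin at 10 µg/mL in PBS, about 200 µL per well, for an hour at 37 °C, then rinse and seed without letting it dry. Dilute it fresh from single-use aliquots and do not vortex it.

2. The cells may be too crowded, which happens easily in small wells. Start with 2,000 to 4,000 per well in 300 to 400 µL, remixing the suspension between wells. Leave the slide level on the bench for 15 minutes before incubating so that they settle evenly.

3. Washing may be tearing the migrasomes off. Pipette slowly into a corner and never drain the well completely. Image live if possible, or add an equal volume of warm 8% paraformaldehyde to the medium for 15 minutes.

4. The cells may be moving less on some days. Seed from cultures at 70 to 80% confluence, trypsinise briefly, and keep to one serum lot and a narrow passage range.

5. Timing or evaporation may differ. Image at a consistent time, around 16 hours after seeding, and keep the slide in a covered dish with damp tissue.

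To tell these apart on one slide, compare your current coating with fresh fibronectin, each at your usual density and a third of it, in duplicate. Add fluorescent WGA at 1 µg/mL and count the same fields live and after your normal processing. Few fibres behind isolated cells suggest coating or cell condition, good numbers only in sparse wells suggest crowding, and a drop after processing points to handling.

If every well is poor, thaw an earlier passage and run it alongside a glass-bottom dish, which will show whether the slides themselves contribute.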